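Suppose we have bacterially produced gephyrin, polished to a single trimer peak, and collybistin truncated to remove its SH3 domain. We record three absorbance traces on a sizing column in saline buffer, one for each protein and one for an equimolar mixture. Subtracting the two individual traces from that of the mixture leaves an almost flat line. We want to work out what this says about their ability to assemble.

A column continually separates free partners, so short-lived complexes fall apart and the traces simply add. A flat difference thus excludes only durable assembly.

Durable assembly probably requires gephyrin's E domains to dimerize. Trimers suppress this, and truncating collybistin leaves that obstacle in place. It follows that we must change gephyrin's state or surroundings.

We therefore also collect its roughly 1.2 MDa oligomers and repeat the three runs for each pool, with and without brain lipids in dodecyl maltoside. Oligomers or lipid should each give a positive difference at the void, apparently above 5 MDa, and both together the largest.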